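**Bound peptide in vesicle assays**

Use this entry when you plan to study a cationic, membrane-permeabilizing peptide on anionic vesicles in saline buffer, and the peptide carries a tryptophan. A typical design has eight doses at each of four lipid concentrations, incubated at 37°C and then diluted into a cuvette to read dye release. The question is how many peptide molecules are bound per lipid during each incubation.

Release data arise when peptide distributes between water and lipid and the bound share lets dye out. The dose P giving a fixed release is therefore fitted against lipid L as P = x(L + W/K), with x the apparent bound ratio, K the apparent partition coefficient, and W = 55.3 M for water. For L18W-PGLa on POPE:POPG, this K is up to some eight times the tryptophan value. One suspicion is that release reports events after binding, and another is that spectra mistake some surface peptide for free. With a different peptide, suspect a gap and look for it.

1. **Begin with two or three compositions.** Obtain the leakage estimate and the spectral estimate below at identical peptide and lipid concentrations, so that differing ranges cannot confuse the comparison.

2. **Measure free peptide directly in those mixtures.** Remove vesicles by centrifugation or ultrafiltration, matching buffer, temperature and time, and run a lipid-free control to reveal losses. This step matters most, because two conflicting estimates cannot judge each other.

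3. **Record dye-free spectra.** Allow 1 hour for equilibration, excite at 280 nm while stirring, and subtract vesicle blanks to remove background. Confirm that binding shifts the emission, since the fit depends on it.

4. **Fit a known concentration in buffer.** One log-normal band, near 355 nm, defines free peptide.

5. **Fit samples with two bands.** Lock the free band's position and width so that it keeps its meaning. Vary its amplitude and everything about the bound band, near 330 nm.

6. **Calculate binding.** Free peptide F is the reference concentration multiplied by sample free amplitude over reference amplitude. Then x = (P − F)/L and K = xW/F.

7. **Extend to all undiluted incubation concentrations.** For L18W-PGLa, the spectral K goes up and down with both peptide and lipid, so do not count on a single value.

8. **Report coefficients as apparent.** Never just divide by eight, as the gap is not fixed. Spectra are our opening bet, but where separation contradicts them, use separation.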